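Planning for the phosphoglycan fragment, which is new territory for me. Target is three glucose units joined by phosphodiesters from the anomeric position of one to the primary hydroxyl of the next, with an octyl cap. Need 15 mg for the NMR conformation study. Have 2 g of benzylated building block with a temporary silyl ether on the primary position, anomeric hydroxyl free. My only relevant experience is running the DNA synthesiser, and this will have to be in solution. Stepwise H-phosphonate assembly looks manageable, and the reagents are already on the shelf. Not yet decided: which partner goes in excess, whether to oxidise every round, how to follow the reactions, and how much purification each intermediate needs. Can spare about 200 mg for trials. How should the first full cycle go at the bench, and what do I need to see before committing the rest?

I'll build from the octyl end and oxidise every round, since glycosyl H-phosphonate diesters are fragile.

1. Phosphitylate 200 mg with PCl3/imidazole/triethylamine and separate the anomers now.
2. Coevaporate half with pyridine, then couple in pyridine with octanol (2 equivalents) and pivaloyl chloride (2.5) for 10 minutes. Later rounds get excess H-phosphonate (1.3).
3. Add iodine (2 equivalents) in 95:5 pyridine/water for 15 minutes. Wash with thiosulfate, then triethylammonium bicarbonate.
4. Desilylate with TBAF and restore the triethylammonium salt. Column every acceptor with 1% triethylamine, since truncated chains separate poorly later.

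I'll follow TLC and phosphorus NMR, where oxidation removes the large P-H coupling. Pyridine might displace the anomeric phosphorus group, so if yields are low and MS shows glycosyl pyridinium, I'll try hindered 2,6-lutidine throughout steps 2 and 3, allowing about a day for coupling.

Before committing, I want one anomer, roughly 60% over coupling and desilylation, and a successful second coupling. I'll also test buffered hydrogenolysis on 10 mg.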